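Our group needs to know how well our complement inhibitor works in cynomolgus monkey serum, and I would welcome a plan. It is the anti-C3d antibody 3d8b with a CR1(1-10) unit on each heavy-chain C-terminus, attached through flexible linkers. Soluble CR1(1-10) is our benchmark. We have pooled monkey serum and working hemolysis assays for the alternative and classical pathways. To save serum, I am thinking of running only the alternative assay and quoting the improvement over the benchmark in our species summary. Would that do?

Spend the serum on both assays. In human serum, two-unit fusions like yours are roughly 6 to 12 times as potent per mole as soluble CR1(1-10) against the alternative pathway, much more than the number of units would suggest. Against the classical pathway they are potent, but they do not get that large boost. An alternative-pathway figure quoted for the whole molecule would overstate its classical activity in human serum, and you shouldn't risk the same mistake in monkey serum.

Begin by converting both stocks to molarity, treating the intact fusion as one molecule. Make a broad dilution series of each protein so that the curves reach both plateaus. Run the two series together in the alternative assay, with the same serum pool, serum percentage, red cells and incubation time. Then run them together in the classical assay, matching conditions between the proteins in the same way.

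Fit a half-maximal inhibitory concentration (IC50) to every curve. Within each pathway, divide the benchmark's IC50 by the fusion's, and compare the two ratios. Dividing the fusion's classical IC50 by its own alternative IC50 would not answer the question, because the assays differ in sensitivity. If the ratios differ, try first setting each pathway's expected potency from its own ratio.

You may ask whether this is sure to work. You can rely on the pattern in human serum in vitro, where it holds for both hemolysis and C5b-9 ELISAs. Whether it extends to monkey serum isn't established, so a gain outside the human range would not by itself mean that your protein is faulty. Setting expectations from the two ratios is the first thing worth trying, and the paired titrations are your check on whether they differ in this species. Thaw enough serum for all four curves, and give each pathway its own line in the summary.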